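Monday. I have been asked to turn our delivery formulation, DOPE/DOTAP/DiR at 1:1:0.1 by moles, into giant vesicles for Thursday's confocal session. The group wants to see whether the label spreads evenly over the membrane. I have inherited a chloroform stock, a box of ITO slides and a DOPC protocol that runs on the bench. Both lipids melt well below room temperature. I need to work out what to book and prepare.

The essential booking is a cooled stage, because I need to swell this film near 3 °C. The melting points only tell me that it will be fluid. It also has to be lamellar, and DiR at almost 5 mol% counts as a structural ingredient. Bilayers in this mixture can be joined by 20 °C, with many connections and inverted micellar structures at 37 °C. On the bench, even with plasma treatment and a harder drive, I could expect only a few multivesicular objects that never sink.

I will clean the slides in nitrogen plasma, spread about 15 µL of stock at roughly 1 mg/mL, and dry it under vacuum for 15 minutes. Next I will close the chamber around a 1 mm spacer and fill it with 150 mM sucrose. It then gets three hours of AC field at 3 ± 1 °C, with a probe on the chamber itself.

The amplitude must exceed our DOPC setting, so I will raise it stepwise across cold runs before Thursday. I should record diameters too, since colder swelling with stronger, faster fields makes DOPC vesicles smaller.

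For viewing, I will treat the coverslip with 1 mg/mL avidin for 10 minutes and rinse it, to limit sticking. The harvest goes into glucose of matching osmolarity for 30 minutes at 20 °C, and I will count only the GUVs that reach the bottom. If there are none, I will check the swelling temperature before suspecting the coverslip.

Imaging can be done at room temperature. Fluid patches about twice as bright as their surroundings, or an outline that does not flicker, are no reason to discard a vesicle.

The structural explanation is an inference, and 3 °C may not be the optimum. An otherwise identical bench run would show me how much the cold matters for our stock.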